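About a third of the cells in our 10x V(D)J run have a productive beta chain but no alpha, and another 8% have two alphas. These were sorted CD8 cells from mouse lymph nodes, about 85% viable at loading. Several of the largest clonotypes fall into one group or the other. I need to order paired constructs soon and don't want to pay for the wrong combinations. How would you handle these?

I'd recover the missing alphas from your existing data and order both versions of any convincing dual-alpha clone. Missing alphas are usually dropout, because alpha transcripts are less abundant, and 8% with two is biologically plausible.

- For beta-only cells, look for paired cells with the same beta V, J and CDR3 nucleotide sequence in the same mouse. Borrow their alpha if several agree, but don't match on amino acids alone.
- If a large clone has no alpha in any cell, suspect an assembly or primer problem. Inspect the unfiltered contigs or reassemble with TRUST4 or MiXCR. Deeper sequencing helps if you're below about 5,000 read pairs per cell. Otherwise, try targeted PCR from leftover cDNA, keeping the cell barcodes, or skip the clone.
- For two alphas, check that both are productive and recur together across cells. A one-off combination, a second beta or unusually high RNA counts suggests a doublet, while a low-UMI alpha scattered across unrelated clones suggests ambient RNA.
- For true dual-alpha clones, make two constructs sharing the beta and test both against antigen. Usually only one confers the specificity, and UMI counts won't reliably tell you which.

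Order the clean pairs now. For the dual-alpha clones, a modular vector lets you buy the beta once and swap in each alpha as a cheap fragment.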